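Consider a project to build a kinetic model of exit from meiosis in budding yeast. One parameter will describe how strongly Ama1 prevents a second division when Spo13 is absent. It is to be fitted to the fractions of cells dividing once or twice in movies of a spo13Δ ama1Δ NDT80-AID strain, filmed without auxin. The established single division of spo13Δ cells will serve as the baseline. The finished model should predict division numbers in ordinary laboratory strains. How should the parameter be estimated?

Most modelers would first assign the whole difference between the movies and the baseline to the loss of Ama1. The fit might be excellent, but its prediction would be wrong, because untagged spo13Δ ama1Δ cells divide only once.

The filmed strain differs from the baseline at two genes. The degron on Ndt80 reduces that protein roughly tenfold with neither auxin nor TIR1. This has little effect on otherwise normal cells, but it restores the second division in about half of spo13Δ cells and in most spo13Δ ama1Δ cells. The proposed fit would load the tag's contribution onto Ama1, and every later simulation would inherit the error.

Prepare the inputs as follows.

1. List NDT80-AID as a mutation in every genotype that carries it.
2. Film spo13Δ and spo13Δ ama1Δ cells, each with tagged and untagged NDT80, under the same conditions without auxin. Record the fraction dividing twice in each.
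3. Measure Ndt80 at matched stages with an antibody against Ndt80 itself, since an anti-tag antibody cannot provide the untagged value. Give each modeled strain its measured level.
4. Use the untagged pair to describe what deleting AMA1 does alone. Apply the difference within the tagged pair only to the tagged background.
5. Before representing the tag purely as a lower dose, which is the likely explanation of the rescue, raise tagged Ndt80 to its normal level. If the rescue disappears, use a dosage term. If it persists, allow for altered activity.

The lack of rescue in untagged cells is no reason to remove Ama1 from the network. Nuclear division in spo13Δ cells depleted of Cdc20 requires it. Keep Ama1 in the model, fit all four genotypes, and accept only parameter values that give a single division in both untagged mutants.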